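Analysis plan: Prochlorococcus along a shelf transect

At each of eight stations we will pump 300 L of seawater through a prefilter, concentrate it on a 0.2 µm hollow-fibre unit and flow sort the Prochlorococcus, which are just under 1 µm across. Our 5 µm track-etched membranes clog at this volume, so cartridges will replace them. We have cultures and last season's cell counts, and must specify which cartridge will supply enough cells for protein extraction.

A 10 or 20 µm cartridge is the natural first choice, but its fibres can trap a third to a half of such small cells, even when pleated. We will therefore start with 35 µm pleated polypropylene, which can pass them about as well as our membrane. Because evidence for that rating is limited, we will pump diluted culture through the whole rig at working flow, replicating both prefilters. Recovery is total cells recovered divided by total cells supplied, counted by cytometry. We will accept a cartridge-to-membrane recovery ratio near one, and otherwise test a coarser rating.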